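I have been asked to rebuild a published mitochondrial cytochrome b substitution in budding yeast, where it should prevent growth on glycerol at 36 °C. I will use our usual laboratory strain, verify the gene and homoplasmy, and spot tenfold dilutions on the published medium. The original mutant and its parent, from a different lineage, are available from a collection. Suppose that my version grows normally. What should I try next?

My instinct would be to raise the temperature, but I should first ask what I had actually copied. I would have one altered gene in somebody else's genome. Where a defect needs both the named mutation and an unnoticed, otherwise neutral difference, copying the first alone gives a healthy organism with a perfectly correct sequence at the target.

Our strain supplies all the other mitochondrial genes, so one of them might be compensating. I could end up dismissing a real mutation as harmless. I don't know of such a modifier for this allele, and nuclear differences could also explain growth.

Still, flies show that one residue can suffice. Their CoI T300I mutation kills at 29 °C alongside CoIII leucine 109, while the usual proline rescues it. Matching the original mitochondrial haplotype therefore comes before predicting a phenotype or changing my assay.

I will order both strains now, confirm the original's defect on my plates, and compare their whole mitochondrial coding regions with ours. Yeast inherits mtDNA from both parents and recombines it, so an ordinary cross won't preserve a haplotype. Instead I will use cytoduction to put each mutant genome, and each parent's, into one recipient lacking mtDNA. If the difference is mitochondrial, only the original mutant genome should still fail on warm glycerol. In that case I will remake the substitution in its parent's mtDNA.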